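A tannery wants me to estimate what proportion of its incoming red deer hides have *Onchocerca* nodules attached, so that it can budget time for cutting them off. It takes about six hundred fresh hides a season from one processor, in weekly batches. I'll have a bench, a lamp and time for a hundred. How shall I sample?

I'll be counting after a separation, and anything held on the other side will escape me. Skinning brings *O. jakutensis* nodules along but leaves most *O. flexuosa* nodules in the carcass's back fascia. If I were describing infection in the deer, I'd need both surfaces, or I might call a common species rare.

That sorting may well happen in these animals. But the question concerns the hides as delivered, and a nodule left on a carcass costs the tannery no time.

Ordinary hide inspection will do. I'll take every sixth hide from a random start throughout the season, search its whole inner surface, and report the proportion bearing nodules, with a confidence interval and counts per hide.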